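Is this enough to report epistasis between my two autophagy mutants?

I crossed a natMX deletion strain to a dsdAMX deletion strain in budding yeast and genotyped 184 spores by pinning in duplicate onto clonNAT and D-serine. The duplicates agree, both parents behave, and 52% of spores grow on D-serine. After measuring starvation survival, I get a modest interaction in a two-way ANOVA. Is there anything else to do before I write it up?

Accepted answer: Yes, confirm the dsdAMX locus by PCR in all 184, including those that failed to grow. D-serine scoring can be considerably less accurate than clonNAT scoring. The evidence is limited and the cause unclear, so you need to see how your own plates perform.

Your checks cannot tell you. Duplicate pins repeat systematic mistakes, neither parent is a double mutant, and false positives can offset false negatives to give a tidy 52%. Random, symmetric errors at rate e multiply your interaction by about 1 − 2e. If sick spores are miscalled more often, the interaction could instead be an artifact.

Go back to the stocks you starved. Use one primer outside the gene, one in the cassette and one in the native coding region, placed to give distinguishable products. Run both parents and water alongside. Redo empty lanes, and restreak anything with two bands and check its ploidy. Test natMX in about 30 assorted spores too, and in everyone if an error holds up.

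Recheck mismatches from single colonies, leave unresolved genotypes missing, and rerun your segregation check and ANOVA.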